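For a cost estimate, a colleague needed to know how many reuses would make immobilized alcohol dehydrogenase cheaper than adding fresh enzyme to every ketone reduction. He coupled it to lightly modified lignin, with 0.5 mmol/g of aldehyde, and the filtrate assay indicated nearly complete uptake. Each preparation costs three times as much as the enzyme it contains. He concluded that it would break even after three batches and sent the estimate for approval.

The estimate treats all captured enzyme as working enzyme. With no decay, the break-even count is actually 3 / R, where R is bound specific activity divided by free specific activity. A recovery of one tenth would mean thirty batches, and his could be far lower. Lightly modified lignin exposes a hydrophobic backbone that removes protein from solution and probably damages it more than extra anchoring would.

Before approval, he should remake the catalyst at roughly 1.5 mmol/g, matching protein load and incubation time, and assay both washed solids. That check matters because the advantage is not established across enzymes. He should also offer enzyme to lignin whose aldehydes were first quenched with sodium borohydride. Heavy uptake there, alongside low R, calls for a hydrophilic surface, such as grafted glucosamine activated with periodate.

He can then reprice the most active solid, divide its new cost ratio by its measured R, and test whether it survives that many batches. Soluble enzyme or another support may prove cheaper.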